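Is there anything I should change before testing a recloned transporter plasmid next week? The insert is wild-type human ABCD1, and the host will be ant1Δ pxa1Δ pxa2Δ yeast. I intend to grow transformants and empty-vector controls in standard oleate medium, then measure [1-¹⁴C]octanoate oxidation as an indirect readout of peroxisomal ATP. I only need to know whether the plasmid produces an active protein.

Keep your oleate medium and run the test as planned. Growth on oleate is a problem when the insert is ABCD2 or ABCD3, which give no significant gain on it and should be tested after growth on ethanol. Your insert is ABCD1, which is readily detected in oleate-grown cells of this strain, so you can expect a working construct to more than triple oxidation. Grow the empty-vector cells in the same batch of medium, assay them together, and accept the plasmid as active if it gives a clear increase over that control.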